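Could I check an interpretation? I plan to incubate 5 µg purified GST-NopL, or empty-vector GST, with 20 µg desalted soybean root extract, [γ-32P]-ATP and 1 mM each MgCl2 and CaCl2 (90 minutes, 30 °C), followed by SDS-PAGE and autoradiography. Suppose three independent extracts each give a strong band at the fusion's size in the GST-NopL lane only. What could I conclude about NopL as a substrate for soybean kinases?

The extract contains kinases and many of their natural substrates, so some soybean proteins will become labelled, and one could migrate alongside GST-NopL. However, the GST lane contains the same extract and ATP, so that protein should appear there too. To mislead, it would have to be strongly labelled only when NopL is present and also match the fusion's size. That coincidence is unlikely, particularly with 5 µg of fusion against 20 µg spread over thousands of extract proteins. The same control argues against labelling of the tag, provided free GST is also unlabelled at its own position, near 26 kDa.

The other reagents offer little alternative explanation. Magnesium supports phosphotransfer, and calcium also activates calcium-dependent kinases, affecting which enzymes contribute. Desalting removes competing ATP. Phosphatases and ATPases acting over 90 minutes would weaken the band, while noncovalently bound ATP should be lost in SDS.

The purified protein deserves a little more thought, because it could bring its own activity. NopL is not a recognised kinase, but bacterial fusion preparations can carry DnaK, which autophosphorylates in the presence of calcium and runs near 70 kDa, fairly close to the fusion. Three extracts would not exclude this if all were tested with the same preparation. Still, a minor contaminant with weak self-labelling is a much less likely source of a strong band than an abundant substrate exposed to active plant kinases. A lane containing GST-NopL and labelled ATP without extract would settle the point and is expected to be essentially blank.

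The result would therefore support the conclusion that NopL is phosphorylated in vitro by kinase activity in soybean root extract, with the no-extract lane confirming the source of that activity. It would not identify the kinase or the sites, establish calcium dependence, or show that phosphorylation occurs in living roots.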